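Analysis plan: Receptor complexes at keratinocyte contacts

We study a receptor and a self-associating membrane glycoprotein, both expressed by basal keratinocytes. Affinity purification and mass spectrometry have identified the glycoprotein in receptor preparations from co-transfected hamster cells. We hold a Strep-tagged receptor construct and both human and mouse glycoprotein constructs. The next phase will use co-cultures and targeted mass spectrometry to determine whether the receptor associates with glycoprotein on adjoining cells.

These data arise when two transfected populations grow in contact, are lysed together, and have the receptor purified and digested. A peptide reveals which population supplied it only if that version of the protein was confined to one population.

Putting receptor alone on one side and glycoprotein alone on the other achieves this, but the receptor may need glycoprotein in its own membrane to capture a neighbour's copy. No gain in instrument sensitivity can reveal a complex that never formed. **Our primary condition will therefore pair cells expressing receptor plus human glycoprotein with cells expressing mouse glycoprotein.**

1. We will check the host line for endogenous glycoprotein and select peptides distinguishing the mouse, human and hamster proteins.
2. We will prepare four conditions with comparable receptor and mouse glycoprotein expression wherever these are present.

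| Condition | First population | Neighbours |
|---|---|---|
| Primary | Receptor + human | Mouse |
| Simple | Receptor | Mouse |
| Bead background | Human | Mouse |
| Peptide interference | Receptor + human | Empty vector |

3. We will mix populations 24 hours after transfection and co-culture for 48 hours. The primary populations will also be grown and lysed apart, then pooled.
4. We will measure receptor and both glycoprotein versions in inputs and eluates.
5. The outcome will be mouse-specific peptide intensity divided by receptor peptide intensity in the eluate. Human and shared peptides are excluded because they can originate in the receptor's own cell.
6. A positive must exceed the interference and pooled-lysate controls, with clean bead background.

Signal in the primary condition alone will support an intercellular complex requiring glycoprotein in the receptor cell. Signal in the simple condition too will mean added glycoprotein is unnecessary. Two negatives will be reported as undetected under these conditions.

Evidence for such requirements is sparse, so we assume neither outcome. A positive will establish neither direct binding nor necessity in skin.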